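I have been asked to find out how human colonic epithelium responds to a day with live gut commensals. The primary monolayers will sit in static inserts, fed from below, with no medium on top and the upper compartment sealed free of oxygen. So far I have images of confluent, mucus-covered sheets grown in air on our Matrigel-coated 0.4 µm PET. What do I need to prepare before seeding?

First I must change the support to 8 µm PET carrying a dried collagen I film, about 5 µm thick, anchored with aminosilane and glutaraldehyde and then coated with Matrigel. My images offer little reassurance, because sheets that thrive in air on standard inserts can develop holes at an anaerobic interface and largely detach once bacteria arrive. I cannot skip the film, since large pores alone prevent confluence. The evidence is limited, so I will pilot each donor on both supports through the full exposure and image coverage across every membrane.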